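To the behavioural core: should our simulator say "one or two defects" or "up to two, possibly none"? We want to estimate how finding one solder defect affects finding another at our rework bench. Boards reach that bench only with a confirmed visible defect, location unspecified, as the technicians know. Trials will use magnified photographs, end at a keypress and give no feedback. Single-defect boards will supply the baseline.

Your choice touches the baseline as well as the briefing, and a comparison can mislead when the procedure shifts its reference. In search, promising a target makes people persist until their first find. Single-target accuracy rises, dual-target accuracy barely moves, and the measured deficit grows.

For that to be an error, though, the persistence must be something your test adds to the job. Your technicians already pick up every board knowing that it has a defect. Their refusal to quit empty-handed belongs in the estimate, and suggesting clean boards would simulate a different bench.

Use "one or two defects". Multiply the hit rates for easy and hard defects shown alone, subtract the rate of finding both together, and report that as the estimate for your rework task.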